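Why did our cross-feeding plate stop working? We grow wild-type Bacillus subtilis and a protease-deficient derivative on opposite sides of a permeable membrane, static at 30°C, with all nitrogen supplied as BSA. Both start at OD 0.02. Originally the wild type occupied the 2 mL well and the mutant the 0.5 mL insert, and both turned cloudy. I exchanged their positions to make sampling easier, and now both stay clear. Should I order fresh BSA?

Growth on either side of a permeable membrane depends on all the cells sharing the liquid. Before replacing reagents, calculate the non-producer fraction, f = DnVn/(DnVn + DpVp), where D is density, V is volume, n is the mutant and p is the producer.

Your exchange raised f from 0.2 to 0.8, enough to take Bacillus on protein from robust growth to none you can measure. The likely reason is that the wild type bears the whole cost of protease while mutants consume the nitrogen it needs to multiply. Return the wild type to the large well.

To check this explanation, put wild type in the insert above cell-free medium. Better growth there implicates the mutants rather than dilution. Also repeat both pairings on glutamate, where both strains should grow. Initially allow three days for glutamate and nine for BSA.

Other labs' findings vary, and mixtures of some organisms equal or beat pure producers. Test several ratios and BSA concentrations without changing positions, reading each until its curve flattens.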